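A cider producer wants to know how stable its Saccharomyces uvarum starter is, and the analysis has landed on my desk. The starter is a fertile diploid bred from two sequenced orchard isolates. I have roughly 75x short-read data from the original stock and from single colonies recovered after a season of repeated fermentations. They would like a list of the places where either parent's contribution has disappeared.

Diploid genotypes are inferred from reads sampled from two chromosome copies. When one copy's reads align badly, a small cluster of SNPs can falsely appear homozygous, even in deep, uniquely mapped, realigned data. Listing every cluster could therefore make a stable starter look unstable.

My working rule will be ten or more consecutive SNPs from the same parent, applied before joining runs. I'll use only originally heterozygous sites readable in all isolates, and screen coverage for deletions. Anything shorter, above all a doublet or triplet, remains an uncounted candidate until confirmed.

I can't assume that ten transfers to this species and marker density. Fortunately, the starter is fertile, so I can sporulate several of the recovered isolates and sequence a full tetrad apiece. Four matching haploids support a loss, whereas recovery of both alleles refutes it. After tabulating refuted over tested tracts by SNP number, I'll set the minimum just above the largest class with a failure. The producer should also hear that this list will miss some small, real changes.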